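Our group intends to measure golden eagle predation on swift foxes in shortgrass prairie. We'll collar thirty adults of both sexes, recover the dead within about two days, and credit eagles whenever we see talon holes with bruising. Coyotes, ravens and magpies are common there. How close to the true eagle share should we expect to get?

Your proof is edible, and it will be lying outdoors. Any count that requires a perishable sign runs low when the sign disappears before the observer comes.

Two days gives birds ample time to eat the bruised tissue, so I'd suspect an underestimate, of unknown size, with some eagle kills going to coyotes.

Arctic foxes suggest a partial remedy, though it needs checking in your species. They sometimes retain feathers in the mouth after being stripped, probably from fighting back. Open each mouth before you shift the head, photograph and collect any feathers, and have them identified. Then look beneath the skin of the upper neck and shoulders for punctures that bled, even with an intact skull. Look for tooth marks before linking severed ribs to coyotes, because eagles cut ribs when feeding. List cases resting on eagle feathers in the mouth separately, as probable, and test them against tracks at the scene.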